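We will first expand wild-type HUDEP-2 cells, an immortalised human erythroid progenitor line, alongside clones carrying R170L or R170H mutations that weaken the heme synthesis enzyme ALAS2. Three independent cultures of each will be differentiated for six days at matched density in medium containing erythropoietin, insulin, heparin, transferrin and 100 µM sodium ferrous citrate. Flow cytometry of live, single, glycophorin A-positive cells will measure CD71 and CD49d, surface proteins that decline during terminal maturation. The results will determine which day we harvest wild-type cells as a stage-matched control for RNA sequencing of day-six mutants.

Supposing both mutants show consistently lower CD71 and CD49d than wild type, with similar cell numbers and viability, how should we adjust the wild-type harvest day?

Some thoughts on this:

Lower CD71 and CD49d would ordinarily suggest that the mutants are further along, prompting a later wild-type harvest. Selective loss of immature cells could give the same pattern, but similar numbers and viability make that unlikely, and matched density argues against crowding. Still, faster maturation would be surprising, since heme shortage restrains globin transcription and translation and tends to hinder erythroid development.

We therefore need to consider what happens to iron over those six days. The cells receive both transferrin and 100 µM ferrous citrate, while weakened ALAS2 supplies too little porphyrin to consume the iron normally. Unused iron accumulates, especially in mitochondria. If the cytosolic pool also rises, iron regulatory proteins release the transferrin receptor message, which is then degraded. CD71 is that receptor, so it could fall without any advance in stage. Mitochondrial trapping might limit this effect, but ferrous citrate can keep entering independently of the receptor.

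CD49d is harder to explain, because it is an integrin without that direct iron control, and its decline lends some support to real maturation. Yet heme shortage activates the kinase HRI and broadly changes protein synthesis, while excess iron adds oxidative stress, so we cannot assume this marker keeps its normal schedule either. Agreement between the mutants argues against a clonal accident, but both share the same metabolic defect. If we delayed the control wrongly, we would compare more mature wild-type cells with equally or less advanced day-six mutants, and misattribute stage differences to ALAS2.

We should not move the harvest on these markers alone. We are fairly confident that they are unreliable for staging here, though unsure whether the mutants are actually level, behind or ahead. We should bank wild-type RNA daily from days four to eight, then sequence the day that best matches day-six mutants on blinded cytospins, scored by nuclear size and chromatin condensation rather than heme-dependent cytoplasmic colour. That match may well be day six or earlier.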